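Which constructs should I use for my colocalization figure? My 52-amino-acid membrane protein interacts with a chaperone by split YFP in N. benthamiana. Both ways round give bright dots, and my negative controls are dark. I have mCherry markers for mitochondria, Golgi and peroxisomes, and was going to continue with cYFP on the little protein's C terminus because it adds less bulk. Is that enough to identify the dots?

Best answer: Those dots form wherever the tagged proteins end up together, and the tags help decide where that is. Even cYFP is bigger than your protein. Either half can block delivery to one organelle while leaving another brightly labeled, so your two sets of dots may be different things.

Take both pairings through all three markers. That means six infiltrations, alongside your negatives and single-color controls. Use OD600 0.1 per strain and look at live tissue three days later. Do three experiments, and never pool the pairings when calculating Pearson and Manders coefficients.

Next, move the tag to the little protein's N terminus and try a range of inoculum densities. Either change can shift the pattern. Add an ER marker for any unexplained signal.

If the versions disagree, show them all. You can mutate the suspected targeting signal while tagging the opposite end, and losing the same compartment would support masking. There is little evidence on how common this is, so check your own case, ideally with an antibody against untagged protein.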